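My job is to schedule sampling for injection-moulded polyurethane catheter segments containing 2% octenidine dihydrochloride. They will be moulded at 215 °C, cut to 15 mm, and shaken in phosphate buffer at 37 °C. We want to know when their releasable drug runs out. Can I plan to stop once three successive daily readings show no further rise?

That rule treats a plateau as exhaustion, for a substance that will have been through a melt since anyone knew its solubility. A curve also flattens when the liquid can hold no more, and processing can lower that ceiling without any visible sign.

Octenidine printed in PLA blends at around 220 °C can end up barely soluble in water while staying active, possibly from HCl loss. Our moulding is nearly as hot. I can't assume the same result with polyurethane or buffer, but if it applies, I would stop early and call a loaded segment spent.

So the schedule has to wait until I have sink conditions for heated drug. I'll put powder through our full compounding and moulding heat history, then compare it with unheated powder for solubility at 37 °C, in buffer and in 2 wt% Tween 20. Each vessel must be able to dissolve three times a segment's load. Unless buffer passes, I'll start with Tween at a volume that does, sampling at 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours. I'll extract the segments to see what remains, and set the stopping time from that run.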